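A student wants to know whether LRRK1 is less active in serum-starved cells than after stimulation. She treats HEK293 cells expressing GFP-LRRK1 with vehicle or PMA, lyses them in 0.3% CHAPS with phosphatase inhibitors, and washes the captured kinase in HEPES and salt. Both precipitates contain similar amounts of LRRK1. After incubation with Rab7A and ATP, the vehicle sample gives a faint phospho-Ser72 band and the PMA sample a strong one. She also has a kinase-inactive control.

**Question 1. When can a faint product band be misleading despite good LRRK1 recovery?**

It can mislead when the kinase was immunoprecipitated from a 1% Triton X-100 lysate. Such preparations contain a normal amount of protein but have low activity, which can be mistaken for a property of the resting cells.

**Question 2. Does that concern require her to repeat the extraction?**

It does not. She used 0.3% CHAPS, and her washes contained no Triton. Like 1% digitonin, CHAPS keeps activity closer to that of recombinant enzyme. Although it extracts only about half as much cellular Rab7A as Triton, this does not affect her readout because she adds the substrate herself.

**Question 3. How should she analyse and interpret the bands?**

She should calculate (phospho-Rab7A / total Rab7A) / LRRK1 signal as usual, taking the kinase-inactive sample as background. She can then compare treatments across biological replicates. The straightforward reading stands: LRRK1 from the starved cells is less active than LRRK1 from the stimulated cells.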